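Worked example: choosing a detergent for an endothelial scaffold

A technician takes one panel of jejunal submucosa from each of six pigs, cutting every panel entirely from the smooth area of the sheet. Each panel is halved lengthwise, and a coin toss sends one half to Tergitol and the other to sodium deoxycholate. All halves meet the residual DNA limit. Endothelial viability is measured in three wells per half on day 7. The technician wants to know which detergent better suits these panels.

Such data arise from counting live and dead cells on each scaffold, so they reflect the starting tissue as well as its processing. A lengthwise cut causes trouble when it divides a full sheet into its smooth and wrinkled regions. Each detergent then receives a different substrate, and the regional difference can reverse the ranking.

Here every panel came wholly from smooth tissue. Its halves share both animal and region, and they were assigned at random. The ordinary paired analysis is therefore correct.

Average the three wells for each half. For each pig, subtract the deoxycholate average from the Tergitol average. Calculate the mean and standard deviation, s, of the six differences. The 95% confidence interval is the mean ± 2.57 × s/√6. Pigs are the replicates, because wells from one half share the same source tissue.

An interval entirely above zero favors Tergitol, one entirely below favors deoxycholate, and one spanning zero leaves the choice unresolved. The conclusion applies to these cells cultured on smooth jejunal submucosa.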